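When does a positive stain stop identifying a cell?

In blood, helper T cells displaying both CD25 and CD127 are mostly conventional. In breast tumours they can resemble regulatory cells, possibly through conversion. Filing them as conventional there exaggerates how many clones the two lineages share.

In rat fat stromal cells being reprogrammed to make myelin, the marker O4 appears even on incompletely converted cells, flattering weak recipes. Both rules gather different populations under one heading.

**Worked case**

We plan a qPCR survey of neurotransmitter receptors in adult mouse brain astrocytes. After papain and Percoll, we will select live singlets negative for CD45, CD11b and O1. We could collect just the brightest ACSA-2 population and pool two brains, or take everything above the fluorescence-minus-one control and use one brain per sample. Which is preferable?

The second option trusts every degree of staining, and a category that broad inherits the traits of all its members. Moderately stained events are the counterpart of the misfiled T cells and half-converted stromal cells. Their receptors would be listed as astrocytic, making astrocytes seem more like neurons than they are.

ACSA-2-intermediate events contribute neuronal and endothelial RNA after all the listed gates, even though few adult neurons survive. Choose the first option, accepting that some dim astrocytes may be lost. Use the two populations' different forward and side scatter to set the boundary, collect only ACSA-2-high cells, and add Snap25 and Pecam1 to the plate to confirm that both are very low.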